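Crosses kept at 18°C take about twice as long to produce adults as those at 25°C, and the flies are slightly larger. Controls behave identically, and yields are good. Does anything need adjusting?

No, this is normal. Drosophila take about 10 days from egg to adult at 25°C and about 19 to 21 at 18°C, and cooler rearing produces larger adults. With matching controls and good yields, your crosses are healthy.

A few habits make working at 18°C easier.

- You can collect virgins at intervals of up to about 16 to 18 hours, compared with about 8 at 25°C, so clearing vials in the evening and collecting first thing works well.

- Stage animals by developmental landmarks rather than days, and compare only flies reared at the same temperature, particularly for size, weight or lifespan.

- Vials sit for longer, so add a few drops of water if the food starts pulling away from the wall.

- If you use Gal4, expect weaker expression at 18°C, which can soften knockdown or overexpression phenotypes.

If you'd like flies sooner and nothing in the cross is temperature sensitive, move it to 25°C. You can also let the parents lay for two or three days at 25°C before shifting the vial down, which gets a cross going quickly. Keep it at 18°C throughout if you rely on Gal80ts, a temperature-sensitive allele or low expression of a toxic transgene. Otherwise, carry on and allow three weeks per generation.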